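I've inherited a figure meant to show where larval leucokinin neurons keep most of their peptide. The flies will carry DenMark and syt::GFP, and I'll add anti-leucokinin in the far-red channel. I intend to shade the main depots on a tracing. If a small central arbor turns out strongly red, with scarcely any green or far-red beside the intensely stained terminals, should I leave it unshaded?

Peptide immunostaining shows where peptide is held, independently of any vesicle reporter. I'd hesitate if I were calling this arbor input-only, because CCAP midline arbors with the same appearance make clear-vesicle outputs, and mine conceivably could too. But my shading represents storage, and I'll have stained leucokinin itself. Finding clear-vesicle synapses wouldn't change the figure, so it needs neither an nsyb::GFP cross nor electron microscopy. I'll shade the intensely stained terminals and leave the central arbor out of the main depots.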